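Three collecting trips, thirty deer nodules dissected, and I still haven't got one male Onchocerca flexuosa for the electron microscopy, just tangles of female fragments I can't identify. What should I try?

If your nodules came from hides, you may have the wrong species. In red deer, O. jakutensis comes away with the skin, while O. flexuosa tends to stay on the carcass. Collect there and try collagenase digestion, since males are easily cut or hidden among the female's coils.

1. Collect fresh, uncalcified nodules, including small ones, from the back muscle fascia of several skinned red deer before trimming. Thigh nodules are often O. jakutensis.
2. Nick the capsules, keeping the outer membranes, which can hold males. Rock them in about 3 mg/ml collagenase in RPMI with gentamicin at 35 to 37 °C. Check from six hours, allowing a day or two.
3. Tease the coils apart under saline, removing worms promptly to protect the cuticle. Males are much shorter, with a coiled tail and two unequal spicules.
4. Rinse and fix in 2.5% buffered glutaraldehyde, first saving a midbody piece in ethanol for PCR identification.

Meanwhile, sequence cox1 or nd5 from a few existing fragments to check the species, and search the rest for male tails, which may suffice for scanning EM.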